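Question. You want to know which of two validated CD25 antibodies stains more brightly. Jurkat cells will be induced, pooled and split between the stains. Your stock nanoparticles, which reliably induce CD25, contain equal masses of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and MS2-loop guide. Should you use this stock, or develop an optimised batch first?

Model answer. Uneven delivery between wells is no concern, because the cells are pooled before staining.

The mixture does contain far more activator than targeting requires, and proteins in surplus tend to lose selectivity. At equal masses, MPH can turn on a promoter without a targeting guide, possibly because the excess acts untethered. Some of this CD25 may therefore owe nothing to the guide.

That misleads only someone who credits the guide with the signal. This question concerns antibodies, which meet the same protein on the same population however its transcription began. Reformulating could not change which is brighter.

Use the stock. Stain equal portions with each antibody at its working concentration, and compare the signals as usual.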